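A low error-correction rate over a session of reaching movements seems to identify a sluggish corrector. Yet early trials, spent learning the unfamiliar task, drag the estimate down. Later trials, analysed alone, give a higher rate.

Root counts mislead too. Seedlings moved onto the inhibitor fluridone branch more along old root and less along new root, so the total may hardly change. Each overall figure conceals parts with different behaviour.

**Exercise**

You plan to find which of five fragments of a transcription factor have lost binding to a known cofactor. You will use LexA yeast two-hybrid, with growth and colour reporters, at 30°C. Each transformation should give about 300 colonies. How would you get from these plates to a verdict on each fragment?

**Solution**

One verdict must represent many individuals, and merging them lets the inactive obscure the active. Colonies could differ as trial phases and root zones do, making a binding fragment look inert. In GAL4 two-hybrid, a real interaction can register in just 5–20% of colonies. For LexA this is only a suspicion. Also, unlike root zones, responders cannot be located beforehand, so you must sample widely.

Start by patching 100 separate colonies of the full-length pair and of both empty-vector controls. Record double-reporter positives over viable colonies, which should show whether response is uniform. If only a minority responds, score 50–100 individually per fragment, using 100 for decisive negatives. Repeat any excess over controls in a fresh transformation, and report zeros as "not detected".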